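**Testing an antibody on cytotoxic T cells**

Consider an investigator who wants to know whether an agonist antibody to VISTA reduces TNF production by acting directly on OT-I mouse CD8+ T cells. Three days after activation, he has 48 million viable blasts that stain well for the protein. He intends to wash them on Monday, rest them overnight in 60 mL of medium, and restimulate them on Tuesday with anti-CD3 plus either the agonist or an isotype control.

The outcome depends chiefly on Monday's volume. In 60 mL, the blasts would sit at 0.8 × 10⁶/mL, far below the approximately 3 × 10⁶/mL needed to maintain surface VISTA. Such cultures lose the protein within 24 hours, whereas concentrated ones preserve it for at least 72. By Tuesday, even a potent agonist could appear inert. A negative stain might then be attributed to activation, although activated cells are capable of expressing VISTA beyond two weeks.

First, he should limit the volume whenever the cells are washed or divided:

Maximum volume (mL) = live cells ÷ (3 × 10⁶)

His 48 million blasts therefore belong in 16 mL or less.

Second, he should dispense them into a flat-bottomed 96-well plate, where 200 µL portions fill 80 wells. Each holds about 2 × 10⁶ cells/cm², calculated as concentration multiplied by volume and divided by growth area. Any larger vessel should reproduce both this figure and the concentration, as the roles of contact and secreted factors are unresolved.

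Third, he should track survival and medium color, refreshing part of the medium as needed while leaving the total volume unchanged.

Fourth, he should restimulate both treatment groups at the same high concentration. A few hours of dilution can lower VISTA, so any unavoidable dilution belongs immediately before a short assay.

Finally, he should stain cells before the rest, on Tuesday and at collection, with isotype or knockout controls. These samples must come from untreated wells, because bound agonist may hide VISTA from the detection reagent. Unchanged TNF is meaningful only when the target was present.

Evidence for the threshold is limited to one laboratory, and the plating and feeding details are inferred. A preliminary series at 0.5, 1, 2, 3 and 5 × 10⁶/mL, in the same plates and stained at the same times, will identify the lowest density that supports both expression and viability.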